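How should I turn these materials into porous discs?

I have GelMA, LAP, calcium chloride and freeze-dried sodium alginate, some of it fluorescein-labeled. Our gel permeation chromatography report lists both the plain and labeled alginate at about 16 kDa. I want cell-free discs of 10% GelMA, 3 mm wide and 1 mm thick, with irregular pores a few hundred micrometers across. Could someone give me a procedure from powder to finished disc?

Most people would gel the alginate as it comes, embed the particles and wash with citrate. With your material, that is the right choice.

The approach runs into trouble with long chains, such as the roughly 170 kDa found even in some low-viscosity grades. Citrate takes away their calcium, but the polymer lingers, probably held by the GelMA network. Those grades need shortening beforehand. Yours is already about 16 kDa, a size that can leave discs like these in two days, so no pretreatment is needed.

1. Dissolve the alginate at 20 mg/mL and gel it in 13 mg/mL calcium chloride.
2. Blend for 30 seconds, spin gently for five minutes and pour off the liquid. Expect irregular pieces up to roughly 400 µm across.
3. Prepare 10% w/v GelMA with LAP, and stir in 16 g of wet particles for each gram of dry GelMA.
4. Cast at 1 mm thickness and chill at 5 °C for 15 minutes.
5. Cure for ten minutes at 365 nm and 10 mW/cm², and punch your discs.
6. Soak them for 48 hours at 37 °C in 55 mM sodium citrate in phosphate-buffered saline. The phosphate helps capture calcium.
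7. Rinse out the citrate thoroughly. Add any cells only after this, since they would not tolerate the long soak.

Results differ among labs, and the support for clearance is qualitative imaging that cannot exclude traces. Confirm it in your hands by making a few discs with your labeled stock and imaging their centers before and after the soak. Extend the wash if signal remains.

The finished discs should be more than ten times softer in compression than solid GelMA. That is normal, although softness alone does not demonstrate removal. If you need connected pores, test that separately.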